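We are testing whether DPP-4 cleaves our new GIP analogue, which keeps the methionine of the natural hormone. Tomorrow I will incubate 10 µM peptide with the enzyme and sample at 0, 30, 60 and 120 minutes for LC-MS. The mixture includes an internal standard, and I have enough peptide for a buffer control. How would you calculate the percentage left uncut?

Most people would track the analogue's expected mass and subtract the buffer control's loss. That risks mistaking oxidation for proteolysis. Approaching half of a peptide can oxidize in 120 minutes while staying uncut, and buffer alone may not reproduce what happens with your enzyme stock.

Instead, inspect full scans at 0 and 120 minutes for full-length forms carrying an extra 16 or 32 Da, then record their ions at every time point. Using consistent charge states, compute R = (unmodified + all oxidized areas)/internal standard area. Your percentage uncut is 100 × R(t)/R(0).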